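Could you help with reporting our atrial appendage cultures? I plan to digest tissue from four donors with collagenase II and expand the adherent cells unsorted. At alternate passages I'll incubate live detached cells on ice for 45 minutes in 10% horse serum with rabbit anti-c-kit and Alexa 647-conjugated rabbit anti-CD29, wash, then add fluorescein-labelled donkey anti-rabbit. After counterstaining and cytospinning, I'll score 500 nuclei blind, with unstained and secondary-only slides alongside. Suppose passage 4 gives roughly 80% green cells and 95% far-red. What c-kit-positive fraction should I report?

Let's draw what is on a cell when the secondary arrives. We have rabbit IgG on any c-kit, and rabbit IgG on CD29. The Alexa 647 label doesn't hide the second antibody from donkey anti-rabbit, so a cell carrying only CD29 can turn both far-red and green.

Is that enough to matter? CD29 is abundant on the stromal cells that dominate adherent atrial cultures, and our 95% far-red reading says that nearly every cell carries this rabbit antibody. Several secondaries can bind each primary, so it could easily explain all of the 80%. In unsorted cultures we would expect c-kit on only a minority. The gap between 80% and 95% doesn't demonstrate specificity, because the channels have different backgrounds and detection thresholds.

We might also suspect nonspecific secondary binding or autofluorescence, but our secondary-only and unstained slides would reveal those. Neither contains the CD29 antibody, so both can look clean while the green count is wrong, and horse serum won't prevent this specific binding.

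So we can't report a c-kit-positive fraction from these slides, or recover one by subtraction. The green most likely reflects CD29, while roughly 95% CD29-positive remains reportable. We should restain using a directly conjugated anti-c-kit with no secondary, a CD29 antibody from another species with a cross-adsorbed secondary, or c-kit alone on a separate aliquot, alongside known c-kit-positive cells. Running the original stain with only anti-c-kit omitted will confirm the problem if the cells still turn green.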